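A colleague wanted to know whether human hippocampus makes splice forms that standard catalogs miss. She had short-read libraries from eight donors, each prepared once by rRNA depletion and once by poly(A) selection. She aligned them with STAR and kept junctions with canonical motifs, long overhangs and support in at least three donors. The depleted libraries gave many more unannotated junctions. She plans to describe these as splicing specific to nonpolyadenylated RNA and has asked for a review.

Filtering on motif, overhang and recurrence is customary, but invented introns can pass all three. STAR can split an unspliced, slightly mismatched read between nearby repeat copies, and it does so in donor after donor. Depleted brain libraries carry abundant intronic repeats, so expect a severalfold larger share of their spliced alignments to be affected.

She should run EASTR on every alignment file and on her guide annotation. It aligns 100-base windows centered on each junction's two splice sites. Where they match, it counts genomic hits for the central 30 bases of each matching segment, and for a hybrid joining 15 exonic bases from each side. Similarity spanning both splice sites is flagged if both segments map repeatedly or the hybrid maps contiguously. Other matches need roughly ten hits per segment, and likely duplicated exons are spared.

She should then remove the flagged alignments, report the flagged fraction for each preparation, and recount distinct junctions. Only the remaining excess deserves a biological explanation, and even those junctions are unproven.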